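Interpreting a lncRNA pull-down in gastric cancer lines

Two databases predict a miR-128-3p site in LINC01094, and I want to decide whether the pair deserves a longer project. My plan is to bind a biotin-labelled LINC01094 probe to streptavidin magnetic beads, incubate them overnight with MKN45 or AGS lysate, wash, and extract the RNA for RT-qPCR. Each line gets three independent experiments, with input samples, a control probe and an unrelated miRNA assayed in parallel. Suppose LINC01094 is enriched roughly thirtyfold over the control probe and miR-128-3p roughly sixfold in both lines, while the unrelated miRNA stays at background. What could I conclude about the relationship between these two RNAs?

Let's start with what ends up on the beads. Thirtyfold enrichment of LINC01094 tells us that the capture worked, assuming an antisense probe that the qPCR cannot amplify. Sixfold enrichment of miR-128-3p tells us that some of the miRNA came along. We shouldn't expect the numbers to match, because the two RNAs have different backgrounds and only some lncRNA molecules would carry this miRNA.

Could we be seeing simple stickiness? The beads or bulk RNA would have to retain miR-128-3p six times better with our probe than with the control, in both lines, while ignoring the unrelated miRNA. That is unlikely if the unrelated miRNA is readily detectable in the input. Direct pairing with the probe would be more selective, but an antisense probe covering the predicted site resembles the miRNA and would not be expected to bind it. A quick sequence check will reveal any chance complementarity elsewhere.

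We should also ask when the two RNAs met. Lysis mixes compartments, and an overnight incubation without cross-linking gives Argonaute-loaded miRNA time to find new partners. That could contribute appreciably, particularly if LINC01094 is largely nuclear in these lines. It would still reflect a selective ability to associate, so it limits our claim to lysates without undermining the result as a reason to continue.

We could therefore conclude that miR-128-3p associates specifically and reproducibly with LINC01094 in MKN45 and AGS lysates, consistent with the prediction, and that the pair deserves follow-up. We would not yet have shown binding at the predicted site, or that either RNA regulates the other. Next we would mutate the seed match in a pull-down or reporter assay and try cross-linked AGO2 immunoprecipitation. Before proposing a sponge, we would also check that there is enough cytoplasmic LINC01094 to compete with the miRNA's other targets.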